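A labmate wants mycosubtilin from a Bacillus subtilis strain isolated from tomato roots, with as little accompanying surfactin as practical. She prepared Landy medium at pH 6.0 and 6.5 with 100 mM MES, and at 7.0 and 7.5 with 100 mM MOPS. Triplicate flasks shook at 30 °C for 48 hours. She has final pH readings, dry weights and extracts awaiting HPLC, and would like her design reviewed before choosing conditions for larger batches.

Matching each buffer to its pKa is standard practice, but here it changes a second influence on production along with pH. Compared with MOPS, 100 mM MES can cost around five-sixths of the mycosubtilin and most of the surfactin. Her acidic flasks could lose even if their pH suits the strain. A blend would put all the cultures at risk, so she should rerun the screen without MES.

First, she should add 20.9 g/L MOPS free acid (100 mM), set the complete medium to each pH at 30 °C, and filter-sterilize it. She should keep 6.5, a promising though unproven choice, and add an unbuffered control.

Second, she should locate the weak buffering. Capacity is 2.303 × C × f × (1 − f), where C is concentration and f = 1/(1 + 10^(7.2 − pH)). Her four media, in ascending order, provide about 13, 32, 55 and 51 mM per pH unit. Slightly greater drift at 6.5 is worth accepting, but holding 6.0 calls for a titrated reactor.

Third, any alternative buffer needs testing beside MOPS at an identical starting pH. If titers differ, pH-controlled cultures with and without it will distinguish inhibition from drift. The MES evidence covers only one strain and medium, and a contaminant could be responsible.

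Fourth, she should follow pH, biomass and each lipopeptide about every 12 hours for at least 72 hours, continuing while titers rise. A 48-hour extract can miss most of the eventual surfactin and cannot show whether mycosubtilin has peaked.

Finally, she should choose starting pH and harvest time as a pair, weighing titer, product per gram of dry biomass per hour and the mycosubtilin-to-surfactin ratio. She should inspect the pH curves before crediting the starting value, and question the buffer wherever normal growth yields less product than the unbuffered control.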